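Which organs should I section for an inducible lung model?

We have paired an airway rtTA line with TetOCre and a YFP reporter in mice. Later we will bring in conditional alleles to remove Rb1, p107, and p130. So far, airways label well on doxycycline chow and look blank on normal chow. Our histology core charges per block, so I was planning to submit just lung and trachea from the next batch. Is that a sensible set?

Submit thymus too, above all from mice that have only eaten normal chow, along with other organs where RB loss causes disease, such as pituitary and thyroid. Lung and trachea test the places you expect Cre, but an unexpected site can determine how long your animals live.

Pax8rtTA;TetOCre illustrates why. It leaves the uninduced oviduct alone while recombining thymic epithelium with no doxycycline at all. Take away RB family function and E2F is released, Foxn1 rises, and the thymus grows until breathing fails. The literature on this is slim and doesn't establish that your combination behaves alike, which is why the extra blocks are worth buying.

Start with about six age-matched mice per diet and take identical organs. Stain the thymus for YFP and keratin, then report the percentage of keratin-positive cells carrying YFP. Most thymic cells are lymphocytes, so a bulk assay could look falsely reassuring.

If you find signal, trial the actual knockout on both diets for the full experiment length. Check for labored breathing, and assess thymic mass and histology against littermates without Cre. Weaker chow won't cure recombination that needs no drug.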